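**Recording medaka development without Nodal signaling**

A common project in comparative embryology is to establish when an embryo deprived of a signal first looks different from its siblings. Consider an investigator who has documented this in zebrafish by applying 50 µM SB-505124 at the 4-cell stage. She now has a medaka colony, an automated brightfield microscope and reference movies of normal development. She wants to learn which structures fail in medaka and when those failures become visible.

What a movie of inhibitor-treated medaka shows depends on the stage at which exposure began. Embryos given SB-505124 before the blastula stage disintegrate, for unknown reasons, whereas treated blastulae hold together and develop the defects of Nodal deficiency. The early start that serves well in zebrafish thus destroys the specimens. The procedure is built around this difference.

1. Part the eggs with forceps without removing the chorions.
2. Distribute them in 24-well plates at 28 °C in inhibitor-free medium containing 17 mM NaCl, 0.4 mM KCl, 0.27 mM CaCl2 and 0.65 mM MgSO4.
3. Inspect them about 6–8 hours after fertilization and select blastulae (stages 10–11). This is the decisive step. Set aside anything younger, whatever its age in hours. Do not delay until gastrulation, since the drug cannot undo signaling that has already occurred.
4. Bring the wells to 7.5 µM SB-505124 for the rest of the experiment. This low dose suffices with the chorion in place. The stock volume is the final volume multiplied by the final concentration and divided by the stock concentration, giving 0.75 µL of 10 mM stock per milliliter. Give sibling controls an equal amount of solvent.
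5. Photograph at 5-minute intervals at 28 °C, from roughly 8 to 45 hours after fertilization.
6. Count disintegrated embryos as their own category. Examine the remainder for loss of somites, severe central nervous system defects and cyclopia, which is frequent but not universal.

Unremarkable early frames do not indicate failure, because the bulky yolk, oil droplets and filaments obscure abnormalities until late segmentation. When treated embryos collapse beside healthy controls, premature dosing is the first suspect. When they survive with slight defects, the concentration should be adjusted and the blastula start retained.

These are working conditions with a narrow evidence base, and how disintegration varies with dose is undocumented. For a new strain, test a small grid of starting stages and concentrations, assessing survival and phenotype independently.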